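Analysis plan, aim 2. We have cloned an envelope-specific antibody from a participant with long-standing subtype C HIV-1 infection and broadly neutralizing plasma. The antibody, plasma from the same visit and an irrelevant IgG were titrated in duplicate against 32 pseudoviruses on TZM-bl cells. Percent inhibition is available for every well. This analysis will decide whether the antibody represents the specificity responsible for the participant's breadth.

A quick IC50 tally could wrongly dismiss this antibody, because curves leveling off below 50% count as resistant. We will therefore fit each curve's plateau T, midpoint m and slope h. If several plateaus lie near or below 50%, we will score the whole panel at 20% absolute inhibition: IC20 = m × [20/(T − 20)]^(1/h). Sensitivity will require reproducible, dose-dependent inhibition reaching 20% within the tested range, a level the irrelevant IgG must never reach. Overlap with plasma-sensitive viruses and a strongly negative Spearman correlation with plasma ID50 will support a shared specificity.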